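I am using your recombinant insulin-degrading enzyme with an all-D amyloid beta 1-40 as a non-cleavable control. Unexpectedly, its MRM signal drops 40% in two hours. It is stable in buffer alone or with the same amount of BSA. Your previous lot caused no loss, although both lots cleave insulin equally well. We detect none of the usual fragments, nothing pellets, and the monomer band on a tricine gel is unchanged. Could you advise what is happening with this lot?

My best bet is that something in this lot is oxidising the peptide's methionine 35. Oxidation works equally well on a D-peptide, and the extra 16 Da takes it out of your MRM transition without producing fragments or moving the gel band. The usual sources are peroxides in glycerol or detergent, or traces of copper or iron with a reducing agent such as DTT. Neither need affect insulin cleavage.

Run a full scan on your zero and two-hour samples. Look for a slightly earlier peak, 4.0 m/z higher for the 4+ ion or 3.2 higher for the 5+, that grows as the parent falls. Oxidised signal that coelutes exactly with the parent usually forms in the source. A different mass shift would suggest another modification, also invisible on the gel.

Oxidised peptide is still uncleaved, so if you find it, add its area to the parent's. A flat total means your control is holding. If the total drifts as oxidation rises, calibrate with deliberately oxidised peptide, since the two forms may respond differently.

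To locate the cause, spin some enzyme through a rinsed 10 kDa filter. Incubate the peptide with the filtrate and washed enzyme separately, alongside the old lot if you have any. If the filtrate causes the loss, desalting the enzyme into fresh, Chelex-treated buffer should fix it. If the washed enzyme does, suspect bound metal. Protection by catalase implicates peroxide, while protection by 0.1 mM DTPA implicates metal. Use chelators only for diagnosis, since the enzyme needs zinc.

If there is no modified peptide, check for ion suppression from a component of this lot, although that should also affect time zero unless it builds up over successive injections. Spike peptide into quenched enzyme and compare it with a buffer standard. A low response calls for solid-phase cleanup or a better separation.

For your next run, I would desalt the enzyme, add 1 to 5 mM free methionine as a scavenger and recheck insulin cleavage. Monitor the oxidised transition and sum both forms in every sample, because buffer and BSA controls cannot correct for oxidation that comes with the enzyme. Treat any L-amyloid beta the same way, since oxidation would inflate its apparent degradation. If the loss persists, send us both lot numbers and the spectra, and request a different lot.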